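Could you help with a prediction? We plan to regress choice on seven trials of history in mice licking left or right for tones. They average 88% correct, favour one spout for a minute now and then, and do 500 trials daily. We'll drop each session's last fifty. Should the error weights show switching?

Possibly not, because your errors come from two populations, and a minority can give an average features that the rest lack. In yeast, doubtful entries in a catalogue of unstable transcripts, possibly misclassified, add a dip to the average DNA-packaging profile that confirmed members don't show.

Your doubtful entries are those one-spout minutes, which are rich in repeated errors and survive end trimming. They can flip true switching into apparent repetition.

Look for positive error weights that hardly fade with lag, and repetition that climbs over successive errors. Base your main analysis on a latent-state model (GLM-HMM), taking states with steep psychometric curves as engaged. Assign trials at 0.8 posterior probability, then refit engaged and disengaged trials separately, keeping the original lags.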